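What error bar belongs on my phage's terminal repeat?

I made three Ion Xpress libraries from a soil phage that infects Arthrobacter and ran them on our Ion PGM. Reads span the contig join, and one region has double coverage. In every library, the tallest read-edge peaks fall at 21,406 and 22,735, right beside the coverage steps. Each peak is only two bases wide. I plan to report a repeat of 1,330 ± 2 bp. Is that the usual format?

Drop the ± 2. Narrow, matching peaks show that your preparation consistently yields fragments ending there. If it also consistently misses the outermost DNA, all three libraries will agree on the wrong base, and the coverage steps will follow. Such libraries can get one end right and leave the other about 75 bp short.

With your present data, write: "The repeat boundaries are approximately 21,406 and 22,735. Either true end could lie roughly 75 bp further out, and 1,330 bp is a likely minimum length."

That allowance has limited support and the cause is unknown, so don't use it as a ceiling or shift your coordinates by it. A close relative with verified termini may reveal a shortfall.

For exact coordinates, do run-off Sanger sequencing on DNA from phage particles. At each boundary, prime from 150–250 bp inside the repeat, facing outward, and read well past the peak. The terminus is the base just before the extra, untemplated A where the signal roughly halves. Recompute the length once you have both.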